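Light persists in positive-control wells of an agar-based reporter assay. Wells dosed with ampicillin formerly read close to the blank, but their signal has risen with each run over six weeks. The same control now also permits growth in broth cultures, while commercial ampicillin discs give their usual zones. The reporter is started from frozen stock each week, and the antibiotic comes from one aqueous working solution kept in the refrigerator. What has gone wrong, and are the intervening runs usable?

The ampicillin working solution has almost certainly degraded. Ampicillin hydrolyses in water, and six weeks in the refrigerator is well beyond its reliable life. That explains the gradual rise and the growth in broth, while normal disc zones and weekly starts from frozen stock argue strongly against resistance.

To confirm and correct it:

1. Prepare fresh sodium ampicillin at 50 to 100 mg/ml in water, filter sterilise it, and freeze single-use aliquots, preferably at -80 °C. Dilute on the day of use, and add it to agar only below about 50 °C.
2. Compare twofold dilutions of the old and fresh solutions against the same reporter culture. If fresh solution restores near-blank readings at the usual dose and the old one does not, the cause is confirmed.
3. If both fail, check the dilution calculation and try new powder. Should that also fail, streak the reporter to check for a contaminant.

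The intervening runs are probably usable, because this fault affects only wells that received that solution. Plot the raw reporter-only and blank readings by date, and check that their levels, separation and replicate scatter match the earlier good runs. Where they do, keep the data and express each sample relative to its own plate's reporter-only signal after subtracting the blank.

Recalculate anything that used ampicillin to define 100% inhibition, since the weakening control will have inflated apparent activity and may have created false hits. Quality scores such as Z-prime will also have looked misleadingly poor. Repeat any run with abnormal reporter-only wells, and any experiment in which the ampicillin dose mattered, such as MIC, synergy or relative potency measurements. If a formal protocol requires a passing positive control, affected runs need repeating or a documented deviation.

Finally, retest the important hits and a few negatives from across the six weeks alongside fresh ampicillin. Setting a control limit, such as 5% of the reporter-only signal, will catch future drift early.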